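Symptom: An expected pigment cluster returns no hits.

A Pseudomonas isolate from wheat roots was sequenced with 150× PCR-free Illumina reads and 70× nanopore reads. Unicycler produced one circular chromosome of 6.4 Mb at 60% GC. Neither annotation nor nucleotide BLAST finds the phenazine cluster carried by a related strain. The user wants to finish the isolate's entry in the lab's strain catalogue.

Hybrid assemblers can omit whole clusters when extreme GC content leaves holes in the Illumina graph from which they start. That is a concern above about 70% GC, and sometimes near 30%. For such genomes, you would assemble the long reads separately, polish them and compare the assemblies by nucleotide alignment.

This isolate is 60% GC, where Illumina libraries represent the genome well. There is no reason to suspect that kind of loss or to reassemble for a catalogue entry. Related pseudomonads commonly differ in their biosynthetic clusters, so take the result at face value.

Confirm that the query was correct and that the search covered the complete assembly file. Then enter "phenazine cluster not detected in the closed Unicycler assembly," give the software versions and search thresholds, and finish the record.

The GC boundaries are approximate, as evidence is limited and laboratories report mixed results. You can check your own run during routine quality control by confirming that nearly all good long reads align along their full length.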